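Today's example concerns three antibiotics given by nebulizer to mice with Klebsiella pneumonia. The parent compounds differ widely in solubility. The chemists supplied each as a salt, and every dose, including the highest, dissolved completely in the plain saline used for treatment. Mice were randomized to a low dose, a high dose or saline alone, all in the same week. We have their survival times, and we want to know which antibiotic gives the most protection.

Most of you would begin by comparing every treated group with the saline group and ranking the benefits at each dose. Let us consider whether that is safe.

It becomes risky when one candidate needs DMSO and somebody adds that solvent to everything for consistency. There is limited evidence that inhaled DMSO can strip away a drug's benefit at high doses, which a solvent-only control cannot reveal. In that situation, you would keep soluble drugs in water, give each vehicle a sham, and test the soluble drugs in DMSO as extra arms.

Now look at what these mice actually breathed. Every salt dissolved in plain saline at every dose. The solubility of the parent compounds never forced a cosolvent into the nebulizer, so there is no second vehicle to compare.

Your first instinct is therefore right. Subtract saline survival from treated survival, attach confidence intervals, and compare the antibiotics in a survival model with compound and dose. One control group serves them all, and extra solvent arms would only waste animals.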